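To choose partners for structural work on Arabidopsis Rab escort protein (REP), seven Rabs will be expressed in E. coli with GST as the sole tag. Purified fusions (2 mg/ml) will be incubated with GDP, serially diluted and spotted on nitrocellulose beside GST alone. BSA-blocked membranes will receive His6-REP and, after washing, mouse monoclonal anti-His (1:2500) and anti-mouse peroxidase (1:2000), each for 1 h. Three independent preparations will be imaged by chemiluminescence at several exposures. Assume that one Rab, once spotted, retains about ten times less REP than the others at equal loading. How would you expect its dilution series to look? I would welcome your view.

I first ask whether anything besides retained REP could light up these spots. The Rabs carry no His tag, so the antibody has no intended target on them, and GST alone reveals background from the shared tag. That background would have to approach a tenth of the strong signals to obscure the difference, which I would not expect after blocking and washing.

Next I wonder whether saturation could hide the gap. The most concentrated spots may approach the membrane's capacity, and strong chemiluminescence can plateau, compressing bright spots more than faint ones. However, serial dilution and several exposures should provide a usable range. Differences in how the Rabs tolerate spotting are already included in the assumed tenfold lower retention.

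I would therefore expect a visibly weaker, still graded series, with roughly a tenth of the background-corrected signal at equal loading in the linear range. It should fade out about three to four twofold dilutions, or one tenfold dilution, earlier than the others, although the top spots may look more alike. I would compare matched, unsaturated exposures and rank that Rab lower for REP retention, without reading the shift as an exact solution affinity ratio.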